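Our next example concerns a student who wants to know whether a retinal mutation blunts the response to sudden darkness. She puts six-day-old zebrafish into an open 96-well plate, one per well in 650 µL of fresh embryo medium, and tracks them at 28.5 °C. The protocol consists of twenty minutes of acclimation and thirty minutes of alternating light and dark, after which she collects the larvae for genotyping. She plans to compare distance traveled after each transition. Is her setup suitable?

Think about when an open plate causes trouble. Over several days, wells lose enough water to concentrate the salts appreciably, and every refill dilutes them again and disturbs the fish. For a sleep recording from day 4 to day 7, you would prevent that with optical adhesive film, which the larvae tolerate, and you would drop any wells that trapped bubbles.

Now add up her protocol. The animals are in the tracker for fifty minutes. A well of that size loses very little of its volume in that time, and nobody needs to refill it. There is no meaningful salt swing to prevent, and film would only cost her some wells.

So she should run the plate open, as planned. She should give every well the same volume, hold the temperature steady, and check against the video that the software detects real movements in both light and darkness. Then she can calculate each larva's distance traveled after the lights go out, average over its transitions, and compare mutants with their siblings.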